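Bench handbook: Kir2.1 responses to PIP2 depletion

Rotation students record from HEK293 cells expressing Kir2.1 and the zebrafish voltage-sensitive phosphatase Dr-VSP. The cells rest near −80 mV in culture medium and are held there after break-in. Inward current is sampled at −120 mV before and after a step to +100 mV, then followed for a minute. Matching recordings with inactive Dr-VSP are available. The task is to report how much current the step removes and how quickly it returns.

A cell's own baseline misleads when the phosphatase has been working before the trigger. This arises with rapamycin-recruited enzymes such as Pseudojanin, which are always active and, with their anchor, can nearly abolish KCNQ1/KCNE1 current in advance. Reports of that effect vary, so users of those constructs should check untreated current density against a dead-enzyme group.

Here, voltage controls catalysis itself. Dr-VSP needs strong depolarisation, and these cells sit near −80 mV both in culture and under clamp. The enzyme is effectively off until the step, so use the standard within-cell analysis.

1. Confirm that seal and series resistance stay stable throughout the sweep. A large depolarisation can damage a seal, and the resulting leak would distort the response.
2. Remove background current consistently, using a barium-blocked trace if one was recorded. Background left in the measurement makes inhibition look incomplete.
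3. Average the last three test pulses before depolarisation to obtain the starting current. Averaging reduces noise in the denominator.
4. Measure the first test pulse afterwards, once the capacitive transient has settled. Keep this delay identical across cells. Timing matters most here, because PIP2 resynthesis soon begins to restore the current.
5. Calculate fractional inhibition = 1 − (current after / current before). Each cell serves as its own reference, which allows for differences in channel expression.
6. Process the inactive Dr-VSP recordings identically. They show whether the voltage step changes the current without lipid hydrolysis.
7. Plot recovery against time and find when half of the lost current has returned. This half-time avoids assuming a particular curve shape.
8. Report individual values, means, confidence intervals and cell numbers. State the step's voltage and duration, because both determine how much PIP2 is removed.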